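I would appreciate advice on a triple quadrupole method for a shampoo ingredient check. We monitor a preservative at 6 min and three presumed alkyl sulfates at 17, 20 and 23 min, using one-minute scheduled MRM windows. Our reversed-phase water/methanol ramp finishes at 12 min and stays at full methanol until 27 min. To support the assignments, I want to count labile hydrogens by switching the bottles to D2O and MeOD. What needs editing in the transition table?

The most important edit is the timing. Monitor all three sulfates continuously from 10 min to about 25 min. Long-tailed surfactants from the methanol hold can come out as much as about 10 min sooner in deuterated eluents, often as sharp peaks just after the ramp. Scheduled MRM records nothing for a target outside its window, so you could not recover a missed peak afterwards.

Inspect 12–15 min first, but retain the later coverage in case a compound does not move. The preservative elutes on the ramp, so start it at ±0.4 min.

Next, add transitions for each candidate count n of hydrogens on O, N or S. Negative precursors gain (n−1) × 1.00628, and positive ones gain (n+1) × 1.00628. An alkyl sulfate, with n = 1, keeps its negative precursor mass, but include deuterated product ions too, since fragments can pick up deuterium in the collision cell.

This behaviour is documented on only one column type. Inject standards in both eluents, check that the homologues move consistently, and only then tighten the windows.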